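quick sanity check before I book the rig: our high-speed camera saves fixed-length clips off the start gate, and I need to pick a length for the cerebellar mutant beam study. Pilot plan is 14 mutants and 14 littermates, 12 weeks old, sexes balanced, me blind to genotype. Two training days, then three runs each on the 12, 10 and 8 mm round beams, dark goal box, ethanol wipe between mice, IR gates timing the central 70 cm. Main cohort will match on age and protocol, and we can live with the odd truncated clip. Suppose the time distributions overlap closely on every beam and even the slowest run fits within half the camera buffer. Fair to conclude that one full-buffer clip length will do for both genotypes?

The decision here is only whether a recording window is long enough, so I'm looking for anything that could make runs in the main study last much longer than the pilot suggests.

My first thought is that cerebellar mutants can slip, grip and shuffle while still crossing in a normal time, though results on this differ between labs. That would matter if you were claiming normal coordination, but a clumsy crossing uses no more buffer than a tidy one of equal duration. Falls could also flatter the mutant times, yet a fall ends the run early and so doesn't call for a longer clip.

Next I wonder about the ethanol, which can leave a beam slippery or smelly enough to make a mouse hesitate. The dark goal box encourages mice forward, and training reduces their pauses. All three affect speed, but they will be the same in the main cohort, so their effects are already in your pilot times. Bright camera lighting could likewise alter behaviour, though with a matched protocol I have no reason to expect it to differ.

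The gates time only the central 70 cm, and a nose or dangling tail could trip one slightly early or late. However, the clip starts from the start gate, so dithering beforehand costs nothing, and small timing errors are trivial against at least twofold headroom. Progressive ataxia would worry me in older animals, but you are matching age.

That leaves the occasional long freeze that the pilot happens to miss. You would have up to 252 runs from 28 mice, including the narrowest beam, and a future run would need to take about twice as long as the slowest of them to overflow. A larger cohort might produce a few, which you have said you can tolerate.

Given those results, I'm confident that the risk of frequent or genotype-biased truncation is low. I would go ahead as planned and use one full-buffer clip length for both genotypes.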